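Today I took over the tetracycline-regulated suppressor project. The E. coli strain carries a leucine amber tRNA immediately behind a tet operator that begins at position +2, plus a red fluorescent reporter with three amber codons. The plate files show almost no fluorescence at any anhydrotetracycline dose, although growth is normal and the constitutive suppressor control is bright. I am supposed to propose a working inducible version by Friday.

I should put a hammerhead ribozyme between the operator and the tRNA, with its cut landing immediately before the tRNA's first base. An operator at +2 becomes part of the transcript, and that added RNA can be enough to silence a suppressor. It is tempting to think RNase P will treat it like any leader, but that assumption can fail completely. The bright control clears the reporter, and more inducer would only make more of the same precursor.

The operator stays, since I need repression. I will design the hammerhead's 5′ arm to pair with the first few bases of the tRNA, assemble the junction seamlessly, and retain a processable trailer and terminator. I could try a natural tRNA leader there instead, but that remedy is untested.

My diagnosis is still an inference, and I cannot assume the rescue carries over to this promoter. Friday's proposal will therefore include the current plasmid, the hammerhead plasmid, and a catalytically inactive copy, each grown with and without anhydrotetracycline. If fluorescence per optical density rises only with the active ribozyme and inducer, I can credit the cleavage.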